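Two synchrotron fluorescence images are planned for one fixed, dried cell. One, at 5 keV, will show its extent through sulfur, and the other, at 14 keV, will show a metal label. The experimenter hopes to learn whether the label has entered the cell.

**How are the images produced?**

The beam sweeps the cell twice, so the second image records whatever the first exposure left behind.

**Which should be acquired first?**

Acquire the label image first and sulfur last. Even a dried cell may shrink at 5 keV, making surface label imaged afterwards seem internal.

**Is aligning on a substrate fiducial enough instead?**

No, because alignment corrects displacement and leaves deformation. Reports of shrinkage are mixed, however, so test your setup by measuring the cell in photographs from before and after exposure.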